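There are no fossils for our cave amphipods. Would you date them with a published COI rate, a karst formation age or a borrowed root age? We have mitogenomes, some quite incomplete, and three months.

I'd use a borrowed root age, provided it comes from a fossil-calibrated study with a node your sampling can match. Copilaș-Ciocianu and colleagues' dated amphipod phylogeny is a good place to look, and GenBank outgroups can help you span the right split. Fit a lognormal or normal prior to the whole published interval, since a point age gives false precision.

The other two are better in particular cases:

- A COI rate wins if your splits are only a few million years old or no published node matches. The usual crustacean range is about 0.007 to 0.012 substitutions per site per million years per lineage, half the quoted pairwise divergence. Apply it to COI alone with a broad prior, as cave lineages may differ.
- Geology wins if a well-dated event clearly separated sister lineages. Karst age alone is weak, because groundwater lineages can be much older than their caves. It's also circular if you want to test whether karst formation drove diversification.

Align the 13 protein-coding genes by codon, extracting them individually because gene order varies. Keep incomplete samples with a few good genes to start with, and build an IQ-TREE tree to spot unstable tips. Then use BEAST 2 with codon-position partitions, a relaxed lognormal clock and a birth-death prior, with one tip per species. Sample from the prior first, then run two chains of about 100 million generations, aiming for ESS above 200.

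Allow three weeks for alignments, a month for dating and the rest for checks and writing. Sparse samples may shift branch lengths, and so dates, even when their placement is stable. Rerun requiring, say, 7 and then 10 genes per sample, keeping the taxa that define your key nodes, and report the spread of ages. Also rerun without third positions, since saturation under a deep calibration tends to make shallow nodes too old. Report a separate COI-rate analysis alongside, and if the two disagree, base your conclusions on what holds under both.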